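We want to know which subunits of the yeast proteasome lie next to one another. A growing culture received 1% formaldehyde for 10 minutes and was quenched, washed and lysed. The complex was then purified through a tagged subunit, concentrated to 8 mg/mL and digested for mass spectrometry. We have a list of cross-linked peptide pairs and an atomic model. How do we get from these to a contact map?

Begin with how a peptide pair arises. Two residues become joined only if they are close while reagent is available. Each link therefore reports proximity at the time of the reaction.

It follows that a link represents a native contact only if the complex was still properly arranged at that time. This premise can fail when purified protein meets 1% formaldehyde in solution, where aggregation and disassembly can occur within 10 minutes.

Here, the reaction took place inside cells, which tolerate this dose, probably because crowding restrains their proteins. Quenching and washing came before lysis. The concentrated, purified complex was therefore never incubated with fixative, and the ordinary analysis follows.

1. Filter the identifications at your usual false discovery rate.
2. Assign each linked residue to its subunit.
3. Calculate each Cα separation in the model as d = √(Δx² + Δy² + Δz²), and compare it with a limit of about 30 Å.
4. Connect subunits with reproducible links, and examine overlong links for flexibility or misassignment.

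The resulting network is the contact map.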